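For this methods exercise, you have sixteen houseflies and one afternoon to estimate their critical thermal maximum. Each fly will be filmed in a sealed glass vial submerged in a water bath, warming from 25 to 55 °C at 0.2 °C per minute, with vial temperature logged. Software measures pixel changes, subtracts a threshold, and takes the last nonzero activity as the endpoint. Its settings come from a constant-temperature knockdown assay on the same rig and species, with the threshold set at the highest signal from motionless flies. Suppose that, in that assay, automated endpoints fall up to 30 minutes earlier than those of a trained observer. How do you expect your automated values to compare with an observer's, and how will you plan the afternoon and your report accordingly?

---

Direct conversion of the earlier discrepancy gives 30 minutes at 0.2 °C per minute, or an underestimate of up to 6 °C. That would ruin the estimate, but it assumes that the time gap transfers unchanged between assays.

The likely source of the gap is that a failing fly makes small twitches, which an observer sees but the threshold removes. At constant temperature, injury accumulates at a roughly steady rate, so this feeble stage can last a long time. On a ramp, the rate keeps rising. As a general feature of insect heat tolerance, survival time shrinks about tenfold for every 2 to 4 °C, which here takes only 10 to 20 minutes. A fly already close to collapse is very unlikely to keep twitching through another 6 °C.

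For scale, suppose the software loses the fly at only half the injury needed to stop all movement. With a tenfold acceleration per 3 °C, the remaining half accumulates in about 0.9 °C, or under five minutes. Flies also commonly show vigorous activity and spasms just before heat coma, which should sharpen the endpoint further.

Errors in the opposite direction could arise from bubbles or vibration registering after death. Whether the threshold excludes these depends on whether a constant bath is as noisy as a warming one, and it may well not be. Water heated from 25 to 55 °C releases dissolved air, so bubbles can form and detach most readily late in the run, under conditions that the calibration never sampled.

The endpoint rule makes this serious. If flies collapse in the mid-forties, about 50 minutes of recording remain, and a single false detection in that time replaces the true endpoint. An event 20 minutes late adds 4 °C, whereas missed twitches cost about one degree. Overestimation is therefore the likelier bias, although its size depends on how noisy this rig proves to be. No upward correction should be applied.

The ramp takes 150 minutes, so the afternoon allows one run of all sixteen flies, with an empty sealed vial alongside to show when background signals cross the threshold. The remaining time should go to scoring each fly's last movement from the video, blind to the software's value.

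The report should give the ramp rate, both sets of temperatures and the automated minus manual differences. Where detected activity outlasts visible movement, the manual value should stand, and any unchecked automated value should be described as possibly too high.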